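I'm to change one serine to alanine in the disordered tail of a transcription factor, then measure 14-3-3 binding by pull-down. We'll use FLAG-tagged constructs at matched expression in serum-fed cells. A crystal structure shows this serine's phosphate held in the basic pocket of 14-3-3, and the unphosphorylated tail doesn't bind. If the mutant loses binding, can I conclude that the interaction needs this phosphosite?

I'd be editing inside a binding motif, where one change can break two things and only the intended one gets the credit. Shuffling a simulated neural network's connections does that, erasing learned wiring but probably destabilising activity too.

For that to mislead me, the serine needs a binding role apart from carrying phosphate. In 53BP1, replacing a serine five residues before a DYNLL1 anchor weakens binding, probably by disturbing just such a contact.

But 14-3-3 grips the phosphate itself, and without it there's no binding for the alanine to spoil. Losing the contact is the very effect I'm testing. I'll make the single mutant, run it beside wild type, and read lost binding as a requirement for this phosphosite.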